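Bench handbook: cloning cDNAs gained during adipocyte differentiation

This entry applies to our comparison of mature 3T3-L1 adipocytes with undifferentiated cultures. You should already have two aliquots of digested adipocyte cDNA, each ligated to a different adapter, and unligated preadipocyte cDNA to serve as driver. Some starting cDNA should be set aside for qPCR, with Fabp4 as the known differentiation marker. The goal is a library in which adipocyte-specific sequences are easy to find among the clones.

Treat steps 2 and 3 as a pair. A long first hybridization without the later increase in polyethylene glycol (PEG) can produce no amplifiable material.

1. Assemble two 5 µl reactions in hybridization buffer with 5% PEG 6000–8000, each holding about 10 ng of one ligated aliquot and 60 times as much driver. The excess lets driver capture the shared sequences.

2. Overlay with oil, denature, and keep at 68 °C for about 45 hours. Oil prevents evaporation, and the long wait improves both subtraction and the leveling of abundant transcripts.

3. Pool the reactions and **adjust PEG to 15%**. Calculate the addition as pooled volume × (target − current)/(stock − target), which is 2.5 µl of our 55% stock for 10 µl. Annealing has nearly halted by now, yet the two-adapter hybrids needed for PCR have still to form. PEG restores the pace by raising effective strand concentrations. Do not denature, since that would undo step 2.

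4. Continue hybridizing for 24 hours so that those hybrids accumulate.

5. Dilute, fill in the ends and run nested suppression PCR. Filling in creates the primer sites, and suppression favors molecules with unlike adapters. If the gel is empty, check step 3 before adding cycles, which may not rescue the reaction.

6. Once you have product, compare it with the reserved cDNA by qPCR, because a smear alone does not demonstrate enrichment. Fabp4 should increase. Common and scarce shared transcripts should end up similarly low but still measurable.

When concentrated PEG is unavailable, end step 2 at about 8 hours and plan to screen more clones. At 5% throughout, anything over roughly 18 hours risks complete failure.

That cutoff is only a guide, as it has not been widely verified and depends on input, salt, complexity and PCR sensitivity. With new material, cross several first-step times with both PEG treatments, since the best time depends on the treatment. Use whichever reproducibly amplifying combination enriches best.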